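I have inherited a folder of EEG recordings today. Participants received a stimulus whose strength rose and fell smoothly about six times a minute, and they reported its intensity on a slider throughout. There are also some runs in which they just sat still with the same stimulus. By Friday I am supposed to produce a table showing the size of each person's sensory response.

Ordinarily I would sum the fundamental and harmonics, but rating can itself create harmonic peaks while leaving the fundamental nearly unchanged. I will therefore score only the stimulus frequency, as log power minus the mean log power of its two neighboring bins. A harmonic counts only if the slider-free runs show it too, and I will measure it there.

Before that, I must filter out brief responses recurring each cycle, since they imitate an oscillation. With sound, nothing reliable may remain. The evidence is thin, so I will compare both run types frequency by frequency.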